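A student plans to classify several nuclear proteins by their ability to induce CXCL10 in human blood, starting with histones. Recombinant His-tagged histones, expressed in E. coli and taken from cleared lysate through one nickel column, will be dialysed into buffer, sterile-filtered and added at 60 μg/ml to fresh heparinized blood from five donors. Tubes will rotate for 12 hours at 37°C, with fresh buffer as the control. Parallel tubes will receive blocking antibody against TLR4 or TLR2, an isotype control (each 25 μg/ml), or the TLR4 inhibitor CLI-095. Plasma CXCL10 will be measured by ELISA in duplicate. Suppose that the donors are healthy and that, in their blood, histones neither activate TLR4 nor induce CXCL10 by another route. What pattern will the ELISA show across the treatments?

Lysing E. coli releases abundant lipopolysaccharide (LPS), which binds tightly to positively charged histones. One nickel column will not reliably remove it, and neither will dialysis or sterile filtration. Blood monocytes respond to well under 1 ng/ml, and at 60 μg/ml of protein, contamination of just 0.01% by mass supplies 6 ng/ml. Histone binding may dampen its activity but is unlikely to silence it. LPS signals through TLR4 and TRIF to induce interferon-β and CXCL10 well within 12 hours.

The ELISA will therefore probably show CXCL10 clearly above the buffer control, with the size of the rise varying among donors. CLI-095 should bring it close to baseline, and anti-TLR4 should reduce it, while anti-TLR2 and the isotype should have little effect. This would falsely identify histones as TLR4 agonists, because fresh buffer contains none of the bacterial contaminants.

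Before classifying any protein, the student should remove endotoxin, verify removal with a spike-recovery assay, and compare protease-digested protein and a mock purification. Clean histones should leave CXCL10 at baseline.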